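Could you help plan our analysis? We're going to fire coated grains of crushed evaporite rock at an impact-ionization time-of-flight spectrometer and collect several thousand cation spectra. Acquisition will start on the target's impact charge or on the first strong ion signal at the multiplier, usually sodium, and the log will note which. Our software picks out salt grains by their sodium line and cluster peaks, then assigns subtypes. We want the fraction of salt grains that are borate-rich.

Before dividing borate counts by all salt grains, find out whether the share depends on how recording started. A recording started by an ion omits that species and everything lighter. In instruments of this kind, a recognized subtype can be concentrated in one trigger mode, making its share depend heavily on the denominator. That is reason to check your borates.

1. Calibrate sodium-triggered spectra on known peaks that remain in the record, and build a table of subtype by trigger mode.

2. Compare the borate share in the two modes. If the shares are similar, your ordinary whole-class count is appropriate.

3. If borates gather in the impact column, test for coincidence. With f as the impact-triggered fraction of salt spectra, the chance of all k borate spectra landing there is f^k. Use the binomial tail if only most do. You need more than one or two borate spectra to tell.

4. Given an association, calculate two shares. One is all borate spectra over all salt spectra. The other is the borate fraction p among the N impact-triggered salt spectra, with standard error √[p(1−p)/N]. For a restricted ratio to another subtype, recount that subtype within the same N.

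5. Test the restriction before preferring it, since it would overstate borate if those grains simply trigger on impact more easily. Cut copies of the impact-triggered spectra just after sodium, hide their labels and classify them again. If all subtypes survive equally, use the whole class.

6. If borates are the main casualties, try the restricted count first, and search ion-triggered spectra rejected from the salt class for borate peaks. Roughly pN(1−f)/f finds would support restricting, whereas none would favor the whole class.

Publish both estimates, say which your checks favor, and base your description of the rock on what the two have in common.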